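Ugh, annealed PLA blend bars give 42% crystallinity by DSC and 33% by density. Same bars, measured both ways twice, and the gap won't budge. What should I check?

Check the density calculation first, because it is very sensitive. Amorphous and crystalline PLA are usually taken as about 1.25 and 1.29 g/cm³, so your nine points amount to only 0.004 g/cm³. A gap that repeats suggests a systematic error, and I'd look in this order:

- The other component may not be properly accounted for. Subtract its share of the specific volume, and make sure both results are per gram of PLA. A quenched, amorphous sample of the same blend gives you a better baseline than literature values.
- Voids or clinging bubbles lower the density, and 0.3% by volume would explain everything. Add a drop of wetting agent, control the bath temperature and inspect a fracture surface.
- The reference enthalpy may be too low. Published values run from about 93 to 143 J/g, and using 118 instead of 93 would turn 42% into 33%.
- Crystals may be forming during the scan. Use the first heat and subtract all exotherms, including the small one just before melting.

Redo the arithmetic, then measure density and DSC on the same small piece, since skin and core can differ. If the gap survives, WAXS provides an independent check. The methods often disagree by several points, so it is reasonable to report both with their constants stated.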